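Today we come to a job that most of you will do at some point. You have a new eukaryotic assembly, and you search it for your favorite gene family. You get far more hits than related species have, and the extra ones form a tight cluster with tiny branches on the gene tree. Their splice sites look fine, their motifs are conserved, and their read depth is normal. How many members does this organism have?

You can't tell me yet, because you don't know how much DNA was copied along with each gene. Large DNA viruses can sit in chromosomes in many copies, carrying genes that look just like the host's. Such a gene can have introns and perfect motifs. Its depth is normal because every copy really exists. So it passes all your checks.

Look outward. Compare the loci with known endogenous viruses and repeats, and align their flanks. Are the neighbors shared too? Then build a consensus and keep extending it until both ends appear, even if that takes hundreds of kilobases. Use profile searches to look for viral polymerase, capsid and envelope genes.

Now comes the key comparison. Add up the assembly bases matching that unit, counting each once, and divide by its length. If the unit is viral and about as numerous as your tight cluster, you may be counting one viral gene repeatedly. Verify each member's position, report those inside separately, and assess the rest as alleles or duplicates. We don't know how common this is, so check your own assembly.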